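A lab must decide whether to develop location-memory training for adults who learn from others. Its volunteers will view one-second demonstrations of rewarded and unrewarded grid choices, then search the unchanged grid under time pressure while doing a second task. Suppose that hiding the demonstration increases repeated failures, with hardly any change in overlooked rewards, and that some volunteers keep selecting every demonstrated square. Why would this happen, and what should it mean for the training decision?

**1. Does the increase mean that volunteers generally forget locations?**

That doesn't follow. When the demonstration is hidden, approximately one adult in seven makes a habit of copying all of it, and these people contribute much of the added error. Few behave this way while it is visible. Their exact copies show that they retained the locations, which the average conceals.

**2. Why do they copy?**

The cause is unsettled. Hiding may make the exercise feel like a test of recall. Alternatively, people unable to hold both places and outcomes may fall back on places alone. Short practice and clearer wording do not abolish the habit.

**3. What should the lab do before funding training?**

It should present every hit count equally often and score overlooked hits apart from repeated misses. It should identify everyone who copies completely on at least half of miss-containing trials, and compare their proportion with a visible control matched for timing and instructions. That reveals who copies, leaving the reason open. The lab should report copiers both separately and within the total, and decline to fund location training on the average gap alone.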